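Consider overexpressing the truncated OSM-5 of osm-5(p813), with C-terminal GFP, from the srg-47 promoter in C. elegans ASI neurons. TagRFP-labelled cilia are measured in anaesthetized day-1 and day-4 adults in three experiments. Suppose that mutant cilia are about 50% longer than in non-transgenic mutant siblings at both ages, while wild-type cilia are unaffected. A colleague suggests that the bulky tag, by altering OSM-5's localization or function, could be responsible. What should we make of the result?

Let's follow the protein from the transgene to the length we measure. The srg-47 promoter makes the truncated OSM-5 fusion in ASI. Once made, it can be degraded, aggregate in the cell body, or join intraflagellar transport complex B and help deliver material to the cilium. The first two fates would mostly leave the mutant cilia short. The third gives us a direct route to longer ones.

Where could GFP intervene? A bulky tag can obstruct binding or misdirect a protein, but that would usually weaken rescue. To explain the result by itself, GFP would have to give an otherwise inactive fragment the ability to lengthen cilia by half, and only in mutants. That is unlikely, and the unchanged wild-type cilia argue against a general lengthening or strongly interfering effect. More plausibly, GFP could stabilize the fragment. That might increase the size of the effect, but the activity would still come from the OSM-5 portion, and raising its abundance was our intention anyway.

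Then we follow the signal. We measure TagRFP, so a bright deposit of the GFP fusion is not itself counted as extra length. Could the fusion merely help TagRFP enter a previously invisible part of the cilium? We would need about a third of each control cilium to be unlabelled, which is unlikely for a small, diffusible marker in a short stump. The non-transgenic siblings also give us a matched comparison at each age.

We should take the result as partial rescue: the truncated OSM-5 most likely retains some activity, and supplying more of it in ASI promotes ciliary growth at both ages. Wild-type cells already have enough functional protein and gain nothing. An untagged construct would show whether GFP affects the magnitude, but the tag is no strong reason to doubt this reading. Longer cilia alone do not establish normal transport or sensation.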